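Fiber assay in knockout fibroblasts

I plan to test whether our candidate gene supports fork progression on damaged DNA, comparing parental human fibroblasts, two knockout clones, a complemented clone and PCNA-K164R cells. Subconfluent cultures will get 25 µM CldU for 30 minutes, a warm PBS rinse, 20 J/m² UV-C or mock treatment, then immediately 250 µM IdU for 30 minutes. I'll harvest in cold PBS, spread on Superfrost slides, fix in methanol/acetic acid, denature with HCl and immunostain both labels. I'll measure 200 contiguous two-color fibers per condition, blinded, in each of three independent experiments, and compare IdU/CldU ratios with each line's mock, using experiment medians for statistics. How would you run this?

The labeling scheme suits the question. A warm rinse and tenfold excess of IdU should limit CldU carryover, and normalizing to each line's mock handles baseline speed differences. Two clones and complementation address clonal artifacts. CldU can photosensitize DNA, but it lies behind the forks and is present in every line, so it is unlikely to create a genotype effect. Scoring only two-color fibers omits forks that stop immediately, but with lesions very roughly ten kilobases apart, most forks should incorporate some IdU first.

The remaining question is whether the damage is already present when IdU goes on. Consecutive pulses can mislead when an agent must be metabolized before it attacks DNA, because much of the second tract may be made before lesions accumulate, and a defective line can then look normal. Here the agent is UV-C, which forms pyrimidine dimers and 6-4 photoproducts during the exposure itself. Forks face the full lesion load from the start of the second pulse. Waiting would only allow repair and separate the two colors, losing each fork's own baseline.

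Forks can also reprime beyond lesions and leave gaps too small to see, so a normal ratio would not exclude a role behind the fork. However, the question is whether the gene supports progression, which tract length measures, and PCNA-K164R provides a tolerance-deficient comparison.

I would run it as planned, with 20 J/m² between consecutive 30-minute pulses and ratios from contiguous fibers. A larger UV-induced drop in both knockouts, reversed by complementation, would support a role in fork progression on damaged DNA.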